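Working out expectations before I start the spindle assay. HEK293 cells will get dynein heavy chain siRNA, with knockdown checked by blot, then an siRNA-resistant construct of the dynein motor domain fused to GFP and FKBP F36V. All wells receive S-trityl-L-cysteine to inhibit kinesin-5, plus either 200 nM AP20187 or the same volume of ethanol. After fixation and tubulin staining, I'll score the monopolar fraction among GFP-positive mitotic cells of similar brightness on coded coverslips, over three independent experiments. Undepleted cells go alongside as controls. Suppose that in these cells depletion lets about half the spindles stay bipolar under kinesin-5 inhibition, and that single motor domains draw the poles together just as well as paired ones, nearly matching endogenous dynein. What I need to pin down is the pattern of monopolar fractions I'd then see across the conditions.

Your readout depends on a balance of forces. With kinesin-5 inhibited, dynein helps pull the poles together, so depletion lowers the monopolar fraction and a working motor raises it again. The question is whether anything else in the wells shifts that balance.

AP20187 could in principle affect spindles through another target, but it would need to move the fraction by perhaps 10–15 percentage points to alter your reading. It is designed to fit the cavity in FKBP F36V, binds endogenous FKBP12 much more weakly, and lacks the rapamycin surface that recruits mTOR. An effect that large at 200 nM is unlikely. Ethanol is matched between arms and should be negligible at a typical 0.1% or so. GFP-negative cells on the depleted coverslips give you a convenient check, since their intermediate fraction can move either way.

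The tags might also pair the motors without drug. However, F36V is essentially monomeric without ligand, and GFP self-association has a dissociation constant of roughly 100 µM, well above likely expression levels. Little pairing should occur, and under your assumption that single and paired motors work equally well, it wouldn't change the fractions anyway.

I'd therefore expect undepleted cells to be mostly monopolar, roughly 85–95%, and depleted cells without the construct to be about 50% monopolar. Depleted cells expressing the motor domain should return to just below the undepleted level, roughly 80–90%, with either ethanol or AP20187. The drug should make no appreciable difference in any group. The informative result is the rise from about half to near control in the ethanol arm, with no further gain from AP20187. Equal fractions won't themselves prove that the drug paired the motors, but they are the pattern your assumptions predict.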